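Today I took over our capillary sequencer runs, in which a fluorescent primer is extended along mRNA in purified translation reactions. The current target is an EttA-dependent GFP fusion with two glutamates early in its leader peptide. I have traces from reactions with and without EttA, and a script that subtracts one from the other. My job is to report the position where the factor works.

Subtracting traces finds peaks that EttA removes, but ribosomes that fall off at the glutamates would leave no peak, whatever the detector.

I need to hold them there with EttA-EQ2, which cannot hydrolyse ATP to depart. I will collect six traces, testing buffer, active EttA and EQ2 on the native leader and on a glutamine-substituted one. EQ2 will give an initiation peak, yet some ribosomes can travel onward. An internal EQ2 peak found only on the native leader gives me a candidate site, though it does not prove drop-off.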